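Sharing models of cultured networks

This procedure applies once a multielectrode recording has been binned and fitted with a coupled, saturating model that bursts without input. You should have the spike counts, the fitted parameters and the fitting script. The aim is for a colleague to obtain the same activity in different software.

Bursts arise when recurrent excitation sustains high firing. In negative-binomial models, chance runs of zeros apparently break that state.

1. Ship the shape r with the weights, because substituting Poisson noise tends to leave bursts frequent but longer.
2. Specify counts as Poisson(gλ), with mean λ and independent g ~ Gamma(shape r, scale 1/r) per electrode and bin, because this preserves those zeros.
3. Discourage a Poisson refit, because the new couplings may barely support bursting.
4. Compare free-running durations and intervals under both samplers, because support for these expectations is limited.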